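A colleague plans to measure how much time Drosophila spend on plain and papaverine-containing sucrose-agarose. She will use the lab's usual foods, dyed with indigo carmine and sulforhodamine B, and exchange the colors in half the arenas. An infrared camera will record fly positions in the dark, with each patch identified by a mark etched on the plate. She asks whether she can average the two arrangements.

She can. The concern with these ingredients arises when meals are scored by gut color: papaverine food appears to make indigo carmine less visible with time, so feeding on it could be overlooked. Such assays are best begun with papaverine kept red and dye preference estimated separately.

Her score comes from fly positions and etched marks, and requires seeing neither dye. A fly on a paler patch is counted just the same. She should exchange the colors and average the occupancy scores as planned.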